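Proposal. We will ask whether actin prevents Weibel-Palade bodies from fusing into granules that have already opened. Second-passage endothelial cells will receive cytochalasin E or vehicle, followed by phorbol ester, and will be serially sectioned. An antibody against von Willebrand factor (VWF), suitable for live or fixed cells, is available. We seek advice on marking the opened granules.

Review. The choice is whether your marker touches the machinery while it is working. Anything that binds a living structure may alter it, and a second reagent can magnify the disturbance. The actin stain SiR-actin, for instance, can make HeLa cells bleb, probably by stabilising filaments, and adding verapamil can worsen this.

Here live antibody would hold back VWF while cytochalasin also slows its release. You would see excess cumulative fusion and wrongly infer that actin keeps granules apart.

Cytochalasin by itself lets fused granules persist for over five minutes without increasing such fusion. The rise from about a tenth to about half requires the antibody too, probably because retained cargo stalls clathrin-mediated membrane retrieval. Please cross drug and vehicle with the presence and absence of antibody during stimulation. Mark all four groups after fixation, unpermeabilised, with antibody and 10 nm gold. Score the fraction of fused granules contacting another, and base your claim about actin on the groups stimulated without antibody.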